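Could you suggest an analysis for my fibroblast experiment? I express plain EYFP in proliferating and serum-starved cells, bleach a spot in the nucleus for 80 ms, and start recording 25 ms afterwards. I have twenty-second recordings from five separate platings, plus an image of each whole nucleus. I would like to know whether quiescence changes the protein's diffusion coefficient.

Simulate diffusion within each nucleus, including your 80 ms bleach and 25 ms wait, and begin with one component per condition. Inspect the earliest residuals, averaged across cells. If a few percent of EYFP moves slowly, it bleaches heavily and drags the fitted coefficient down even when the rest moves as before. Labs differ on whether that pool exists, so test it in your cells: add a slow component and keep it only if it cures a misfit repeated across platings. Then compare the fast coefficient and slow fraction as separate outcomes.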